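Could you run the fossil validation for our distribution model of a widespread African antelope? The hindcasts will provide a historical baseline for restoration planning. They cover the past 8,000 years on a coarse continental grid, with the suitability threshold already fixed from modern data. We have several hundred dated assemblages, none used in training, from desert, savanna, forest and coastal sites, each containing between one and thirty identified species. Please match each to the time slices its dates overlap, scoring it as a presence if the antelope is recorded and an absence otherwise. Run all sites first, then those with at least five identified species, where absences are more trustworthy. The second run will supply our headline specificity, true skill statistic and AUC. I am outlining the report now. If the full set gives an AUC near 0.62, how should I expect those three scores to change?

An assemblage with one or two identified species can easily miss an antelope that lived nearby. Where the model correctly predicts suitable habitat, that site counts against it, so removing such sites should help all three scores. That benefit is dependable if the filter removes poorly sampled sites without changing the mix of environments. Coarse cells and broad dates also blur the scores, but they affect both runs and give no clear direction to the change.

Which sites will actually fall below five species? The count reflects how many species lived there and how well bone survived, as well as collecting effort. Deserts support few species, and acidic forest soils preserve bone badly. Those are also the places where a widespread antelope is most likely to be truly absent and the model most likely to say so. Your filter may therefore discard many of its easiest correct answers. The absences that remain would lie disproportionately in richer, suitable country, where five identified species is still far too few to guarantee finding this one.

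Specificity is the share of absences predicted unsuitable. As an illustration, if 40 of 100 absences are in unsuitable cells, it is 0.40. Remove 30 of those and 30 of the other 60, and it falls to 0.25, even though you discarded many doubtful records. The true skill statistic is sensitivity plus specificity minus one, so with your fixed threshold it falls too unless sensitivity rises enough to compensate. AUC also suffers, because presences must now outrank absences from similar habitat. The headline could look worse with no change in the quality of the hindcast.

I would outline the report expecting lower specificity, a lower true skill statistic and an AUC at or below 0.62. I am only moderately confident, most of all about specificity, since sparse assemblages concentrated in savanna would reverse the direction. I will run both sets and tabulate the retained presences and absences by habitat, so that you can report them together and explain the change.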